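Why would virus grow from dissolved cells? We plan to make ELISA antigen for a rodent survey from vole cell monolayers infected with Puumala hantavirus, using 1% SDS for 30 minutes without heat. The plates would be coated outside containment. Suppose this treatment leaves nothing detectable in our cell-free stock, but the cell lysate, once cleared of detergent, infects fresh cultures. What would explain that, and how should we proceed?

Nobody knows the cause, but the pattern is real. Hantavirus-infected Vero E6 monolayers can stay infectious after unheated 1% SDS despite a pass on free virus. The same goes for 1% Triton X-100 and 8 M urea. With Puumala in vole cells it is a risk to test for, and the result you describe would mean your protocol had failed.

Viscous lysate might shield the virus. Alternatively, culturing a lysate might reveal rare survivors that direct titration of stock misses. Both are guesses, so don't assume that thinning the lysate would make it safe. I would do this:

1. Handle all the antigen as infectious, inside containment.
2. Try 0.5% NP-40 substitute. Take off the medium and give each monolayer (about 240,000 cells at infection) 100 µl for 30 minutes at room temperature. Mild as it is, this leaves Tula, Andes and Hantaan viruses undetectable in Vero E6 cells. You need to check both inactivation and ELISA performance in your system.
3. Run your final recipe, additives included, on three replicates of your heaviest infected sample.
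4. Alongside, run PBS-treated infected cells, plus processed uninfected lysate with a little virus added. The latter shows whether leftover detergent blocks growth.
5. Use two rounds of 100-kDa ultrafiltration to dilute the detergent about 25,000-fold. Put the retained material on about 240,000 fresh cells for 7–9 days, then check the supernatant by immuno-plaque assay.
6. Passage the negatives, budgeting over two weeks in all. Both controls must grow, and a single positive treated replicate is a failure. The plaque count won't tell you the fraction killed, because survivors have multiplied.

If it fails, try another reagent or add heat, should the antigen tolerate it, and retest. Five minutes at 60°C in a preheated thermocycler leaves those three viruses undetectable in cell-free suspension, but what lysates need isn't established.

Coat plates outside only once your exact method has passed and has biosafety approval.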